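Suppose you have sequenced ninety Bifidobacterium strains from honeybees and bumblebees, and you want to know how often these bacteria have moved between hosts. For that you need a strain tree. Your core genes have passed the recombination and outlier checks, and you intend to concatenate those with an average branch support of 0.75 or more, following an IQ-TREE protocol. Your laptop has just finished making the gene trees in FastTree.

Your count of host switches depends on the tree, and the tree depends on which genes get in. So ask whose 0.75 that is. It belongs to IQ-TREE's SH-aLRT. FastTree gives the same alignments much higher SH-like supports, possibly because its fixed model fits less well. You could believe you had dropped the weaker half of your genes while keeping nearly all of them. Then your filtered and unfiltered trees would agree, simply because they came from almost the same data.

What should you do? Give each gene to `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. Average over the internal branches, zeros and all, divide by 100, and make your cut.

If your laptop cannot manage that, put about 50 representative genes through both programs and find the FastTree cutoff that best mimics IQ-TREE's choices. That shortcut is unvalidated, so try it on fresh genes, and abandon it if the rankings disagree badly. Then build your filtered and unfiltered trees in IQ-TREE and count switches on each.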